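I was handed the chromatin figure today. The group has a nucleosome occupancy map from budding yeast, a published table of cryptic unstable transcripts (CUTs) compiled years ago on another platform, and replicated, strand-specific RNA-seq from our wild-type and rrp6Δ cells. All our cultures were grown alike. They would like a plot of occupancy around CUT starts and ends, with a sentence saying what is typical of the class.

My sentence will only be about CUTs if the rows I average are CUTs. The name means that an RNA builds up when Rrp6 is lost, and nobody has checked that for this table in our cells. Stable transcripts tend to have a nucleosome gap at their 3′ ends, so a modest number of them could lend that gap to the whole curve.

I will therefore begin with the RNA. After normalising each library per ten million mapped reads and averaging replicates, I will take (mutant + 1)/(wild type + 1) base by base. Rows with a sustained rise of roughly twofold or more count as confirmed.

Time permitting, I will also segment that ratio with a hidden Markov model that prefers long runs. I will remove snRNAs, snoRNAs, rRNAs and genotype artefacts, join same-strand pieces within 450 bp unless RT-PCR suggests another gap, and drop calls shorter than 100 nucleotides or in the bottom third of nonzero mutant coverage. An overlap of at least 25% of either length makes a match to the table.

Next I need to compare coverage and fold change for the passes and failures. Plenty of reads without a rise argues against membership, though it cannot prove stability, since other nucleases exist. Too few reads leaves the question open.

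What matters most is drawing three curves: everything, confirmed and unconfirmed. I will use unscaled 500 bp windows around both ends, with coding genes and stable noncoding transcripts as references. My sentence comes from the confirmed curve. A dip found mainly in the failures stays out of it, while a surviving dip sends me to neighbouring genes and nuclease bias.

Finally, I will vary the cutoff, compare boundaries with independently mapped ends, and look for a second strain. Ragged termination can hide depletion, so a flat result earns only the words "no well-defined 3′ depleted region".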